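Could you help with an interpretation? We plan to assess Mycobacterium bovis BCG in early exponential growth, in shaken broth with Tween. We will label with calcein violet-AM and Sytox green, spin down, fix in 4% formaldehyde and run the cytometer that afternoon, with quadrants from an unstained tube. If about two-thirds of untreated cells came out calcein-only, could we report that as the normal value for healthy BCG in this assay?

Your reading follows a step that kills the cells, which makes a mediocre value easy to accept. But a bright signal frequently tolerates handling that life cannot. Strongly fluorescent cells in unfixed mouse brain, for instance, remain visible after ethanol and xylene if the tissue is preserved with sucrose before freezing, possibly because less protein leaks out.

For you, the solvents' counterpart is formaldehyde. If your dyes are similarly persistent, you would be publishing a gating error or a flagging culture as normal, and understating what the assay can see.

So you couldn't conclude that yet. Exponential M. tuberculosis H37Rv, stained and fixed this way, gives about 90–95% calcein-only and 0–5% Sytox-only, and two-thirds is typical of ageing cultures. I suspect BCG is similar, but that needs testing. Take a fresh, well-dispersed culture and a heat-killed portion through your exact procedure. Enclose the whole stained live cluster in one gate, including its faint Sytox background, and check that a half-and-half mixture reads about half dead. If the baseline stays low, compare fixed and unfixed portions, under suitable containment, before attributing anything to fixation.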